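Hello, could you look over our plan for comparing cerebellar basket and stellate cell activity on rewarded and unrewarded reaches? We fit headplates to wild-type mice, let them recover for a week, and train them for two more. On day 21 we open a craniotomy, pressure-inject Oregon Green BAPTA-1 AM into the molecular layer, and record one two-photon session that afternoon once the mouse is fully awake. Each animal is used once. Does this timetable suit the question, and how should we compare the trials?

Your timetable is fine. A three-week lead-in becomes a problem when it follows a local injection of AAV-hSyn-D3cpv, because nearby interneurons expressing that indicator may be usable for only about six days, or twelve with mannitol. Your cells receive a synthetic dye on the recording day, so they carry no indicator during recovery and training. You have no reason to compress either stage or add mannitol.

Train to your usual performance criterion, and include enough head-fixation practice for the mice to reach calmly under the objective. On day 21, allow about an hour for dye loading, and confirm that the animal has recovered from anaesthesia and is performing normally. Choose a field with clearly labelled somata, keep laser power modest, and interleave rewarded and unrewarded trials so that bleaching and fatigue affect both alike.

Afterward, correct for motion, check for neuropil contamination, and calculate ΔF/F against a pre-reach baseline. Align trials to outcome time and compare the two types within each cell, accounting for licking and reach movements. Treat the mouse as the unit of replication.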